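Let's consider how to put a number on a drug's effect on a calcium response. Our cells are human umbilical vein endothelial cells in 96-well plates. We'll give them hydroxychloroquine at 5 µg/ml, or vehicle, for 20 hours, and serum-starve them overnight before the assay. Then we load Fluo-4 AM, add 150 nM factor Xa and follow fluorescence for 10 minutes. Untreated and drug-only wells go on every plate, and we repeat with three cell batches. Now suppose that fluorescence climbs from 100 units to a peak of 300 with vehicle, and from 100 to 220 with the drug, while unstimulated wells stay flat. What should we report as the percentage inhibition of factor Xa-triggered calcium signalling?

We should report 40% inhibition of the peak calcium response. Factor Xa raises fluorescence by 200 units with vehicle and by 120 with hydroxychloroquine, so the fraction lost is (200 − 120)/200. The flat unstimulated wells leave us no drift to subtract. Comparing the raw peaks would give about 27%, which understates the effect by counting resting fluorescence as part of the response.

Could 20 hours of treatment simply have left us with fewer living cells? Our dose is roughly 12–15 µM, which endothelial cells generally tolerate for a day. More directly, we load the dye after treatment, and its retention requires active esterases and intact membranes. Losing enough cells to remove 40% of the response should therefore lower the resting signal too, yet both groups start at 100. Cell death is an unlikely explanation, and expressing each rise relative to its baseline, 2.0 against 1.2, gives the same 40%.

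We calculate this percentage against the vehicle wells on each plate, then report the mean and spread across our three cell batches.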